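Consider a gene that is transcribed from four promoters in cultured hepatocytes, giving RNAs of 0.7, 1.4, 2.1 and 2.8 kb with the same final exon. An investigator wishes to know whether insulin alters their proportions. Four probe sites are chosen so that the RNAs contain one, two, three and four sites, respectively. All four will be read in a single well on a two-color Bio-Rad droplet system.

A droplet's pattern identifies a transcript only if all its sites arrive together and amplify. Random-hexamer cDNA splits sites among molecules, and one-step RT-ddPCR can leave some of four sites undetected. Either way, long RNAs are recorded as shorter ones. The most important choice is therefore to make the cDNA from a single starting point before partitioning.

1. Treat the RNA with DNase and require an integrity number above 9. Degradation moves counts from long forms to short ones.

2. Reverse transcribe 500 ng with SuperScript IV and one gene-specific primer lying downstream of all four sites. Add no random hexamers.

3. Find a cDNA dilution at which fewer than 20% of droplets contain any target.

4. For each 20 µL reaction, combine 5 µL of diluted cDNA, 5 µL of 4× ddPCR Multiplex Supermix, 0.27 µL of 300 mM DTT and primers at 1.8 µM (taken here to mean per pair). Within each dye, use one probe at 250 nM and the other at 500 nM, so that brightness tells them apart.

5. Generate droplets, amplify and classify the patterns, applying Poisson correction for molecules that share a droplet by chance.

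This procedure retains enough linkage to distinguish transcripts up to about 3 kb. Its record covers one transcript family in liver cells and tissue, without a parallel test against other workflows. The share of cDNAs reaching full length is unknown, and those that stop early could imitate the middle-sized RNAs.

Outcomes also differ between laboratories, for reasons not yet understood, so validate locally. Prepare synthetic RNA with the four sites at their natural spacing. It must be nearly intact, because fragments without the priming site go uncounted and can hide losses. Run replicates well below 20% occupancy, including a no-reverse-transcriptase control, and compare the corrected intact fraction with electrophoresis.

If the droplet value is much lower, first reassess the standard, since electrophoresis can overlook damaged ends. A sound standard means that linkage is being lost, without showing how, so change the priming or workflow and repeat. When the values agree, keep the procedure and run the insulin experiment.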